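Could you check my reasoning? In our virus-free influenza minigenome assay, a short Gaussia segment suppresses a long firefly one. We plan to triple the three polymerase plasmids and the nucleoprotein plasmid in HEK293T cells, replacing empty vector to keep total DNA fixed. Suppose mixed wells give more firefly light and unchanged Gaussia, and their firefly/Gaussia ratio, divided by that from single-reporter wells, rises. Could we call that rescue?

Most people would ask about DNA load, but your empty vector takes care of that.

Your score does rest on reference wells that also receive the treatment. Such a score can improve simply because its reference deteriorates, while the quantity of interest gains nothing. In this assay, that happens when polymerase is raised without nucleoprotein: output falls, especially from the long reporter, probably because nucleoprotein runs short, yet the normalised ratio climbs.

You, however, are raising all four plasmids in proportion, which is the condition in which firefly recovers. Your supposed result also includes more raw firefly in the mixed wells, which no shrinking denominator could produce. So yes, call it rescue. Run the experiment as planned, and report the firefly gain over baseline as the change in output and the normalised ratio as the change in balance.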